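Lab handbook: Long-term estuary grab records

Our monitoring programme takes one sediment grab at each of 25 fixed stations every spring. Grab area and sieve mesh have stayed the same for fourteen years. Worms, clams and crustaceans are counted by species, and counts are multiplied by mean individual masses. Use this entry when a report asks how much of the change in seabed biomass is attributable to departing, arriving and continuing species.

All animals in a grab were collected at one moment, so random halves of it show sampling differences with no change over time. Build the baseline from these. Permuting animals between years at fixed totals would carry real decline and turnover into it.

1. Confirm that you have individual counts and equal effort. Bulk weights cannot be split by individual, and altered effort imitates change.

2. Divide each grab's N records. Draw k from Poisson(N/2) until it lies between 1 and N − 1. Allocate k records randomly, without replacement, to A and the remainder to B, so that only chance separates them.

3. Partition A to B and B to A. Species exclusive to the first give the loss (negative biomass), species exclusive to the second give the gain, and continuing species take the balance. These lag-zero controls show how much turnover sampling alone creates.

4. Reuse those halves between years, pairing like letters. This is essential, because intact grabs detect more species and would not match the controls. State results per half-grab.

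5. Use several starting years, retain lags with two or more year pairs, and vary the starting window. This stops one odd spring from dominating.

6. Model each component against lag, controls included, with station, starting year and comparison year as random effects. Apply sign(x)√|x| if residuals have heavy tails. Movement away from lag zero is the signal.

7. Fit 1,000 random subsets in which no station-year recurs, to avoid pseudoreplication. Quote the median and the 2.5th and 97.5th percentiles.

8. Rerun without controls, and then without species present at under 10% or 30% of stations, to see whether either drives the trend. Graph controls and coverage (about 1 − singletons/N) by year, since noise shifts as fauna thin.

9. Compare halves with duplicate grabs wherever possible. The substitution has had little testing, and patchy beds can make it understate noise.

10. Describe lost species as undetected, since they may persist at low density. Note that weather effects on catchability lie outside this baseline.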